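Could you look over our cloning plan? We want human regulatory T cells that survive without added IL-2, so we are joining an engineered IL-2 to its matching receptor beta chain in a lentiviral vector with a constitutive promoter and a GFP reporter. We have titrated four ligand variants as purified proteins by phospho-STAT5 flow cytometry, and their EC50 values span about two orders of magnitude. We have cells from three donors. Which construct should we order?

Most people would order the variant with the lowest EC50, but soluble potency can rank fusions backwards. Once permanently attached, a potent ligand can leave cells looking starved while a weak one sustains them. Tight binding may send newly made receptor for degradation, although that explanation is untested.

Order all four variants, especially the weakest that is still selective. Put each on several linkers long enough to bridge the modeled gap, including glycine-serine and CD25-derived types, because linker preference varies with the ligand.

Withdraw IL-2 and run starved and fed controls. Stain for phospho-STAT5 when GFP first appears and around day three, and check GFP-negative neighbors for unwanted activation.

Base your choice on the GFP-positive fraction on day five of withdrawal divided by that on day one. Advance constructs that enrich, maintain Bcl-2 and dilute a division dye. Then confirm that they respond to native cytokines, and restrict expression to regulatory cells.

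The evidence for reversal is narrow and comes from mouse cells, so let your three donors decide the ranking.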